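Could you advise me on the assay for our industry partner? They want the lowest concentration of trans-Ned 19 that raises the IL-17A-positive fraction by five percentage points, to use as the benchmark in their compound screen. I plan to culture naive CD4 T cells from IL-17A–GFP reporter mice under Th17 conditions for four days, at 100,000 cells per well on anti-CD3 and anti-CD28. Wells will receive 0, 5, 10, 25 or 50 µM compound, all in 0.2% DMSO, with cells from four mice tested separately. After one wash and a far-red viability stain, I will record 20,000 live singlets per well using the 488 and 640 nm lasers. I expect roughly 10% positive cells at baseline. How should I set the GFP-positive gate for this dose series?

Can I set one gate on vehicle-treated, reporter-negative cells and use it throughout? Only if the compound leaves green background unchanged. Ned 19 is itself fluorescent and accumulates in acidic compartments, so I can't take that for granted.

Doesn't the choice of lasers settle it? It helps considerably, since Ned 19 is excited mainly in the ultraviolet and emits blue. But that describes the fresh compound, whereas these cells will have spent four days in up to 50 µM. Accumulated material, oxidation products or altered cellular autofluorescence could add signal at 488 nm, and one wash may not remove it.

Would a small shift matter? The endpoint is a move from about 10% to 10 + 5 = 15%. It would take only 5/90, or about 6%, of the negative cells crossing the gate to produce the whole effect. Such an artefact could rise with dose and repeat in all four mice.

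What about other explanations? DMSO is matched, dead cells and doublets are excluded, and the far-red stain should barely affect GFP. Counting error is just √(0.1 × 0.9/20,000), or about 0.2 percentage points.

Could I simply move the gate with each sample's negative peak? That risks discarding real, dim GFP induction. I need treated cells that cannot make GFP.

So what would I do? I would culture non-reporter cells of the same strain under identical Th17 conditions at every dose for all four days. Set each dose's gate at the 99.5th percentile of its matched control, apply it to the reporter cells and subtract the remaining 0.5%. If the gates coincide, use a common one.

How sure am I? A background shift is only a possibility, but I'm confident this design would expose it. Before handing over the benchmark, I would confirm that dose by intracellular IL-17A staining in a spectrally separate red channel.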